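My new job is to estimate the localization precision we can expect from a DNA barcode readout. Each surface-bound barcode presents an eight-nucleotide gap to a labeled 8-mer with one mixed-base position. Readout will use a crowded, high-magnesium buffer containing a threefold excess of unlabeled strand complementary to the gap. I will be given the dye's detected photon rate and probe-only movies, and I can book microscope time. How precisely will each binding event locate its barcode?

Precision depends on photons, and photons depend on how long each event lasts. With detected photon rate r and mean dwell τ, I expect about N = rτ photons per event. Ignoring background and pixelation, the uncertainty is roughly s/√N, where s is the spot's standard deviation.

It is tempting to take τ from the probe-only movies, assuming that the unlabeled strand just makes events rarer. But under these conditions a matched competitor can markedly shorten measured dwells, with no designed toehold. I would then promise too many photons and too sharp an image. Support for this is limited and results differ between labs, so I need our own numbers.

I will titrate matched and single-mismatch competitors separately in the readout buffer, including zero and our threefold excess. At each point I will fit dwells and record event frequency and localizations separately. Shorter exposures will test for missed brief events, and a final competitor-free movie will test for lost sites.

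If dwells stay flat, the probe-only value stands. If they fall, I will calculate precision from the mean dwell at our working concentration.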